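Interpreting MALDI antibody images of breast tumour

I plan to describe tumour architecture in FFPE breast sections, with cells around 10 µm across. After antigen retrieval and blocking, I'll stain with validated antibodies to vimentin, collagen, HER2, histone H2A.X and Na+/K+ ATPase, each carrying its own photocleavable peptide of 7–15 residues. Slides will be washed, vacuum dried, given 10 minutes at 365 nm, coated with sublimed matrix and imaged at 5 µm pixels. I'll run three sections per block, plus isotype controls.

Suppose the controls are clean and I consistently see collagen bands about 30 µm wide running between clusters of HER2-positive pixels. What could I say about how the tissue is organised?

Consider a peptide tag on an antibody bound to collagen. Throughout staining and washing it is covalently tethered, and its target is fixed in the section. Vacuum drying then removes the liquid through which it could travel. Only afterwards does ultraviolet light cut the tether, leaving a nonvolatile peptide on a dry surface, where it remains during the ten-minute exposure and subsequent transfer.

Its main opportunity to move comes during matrix coating. A wet spray could dissolve and carry it, but sublimed matrix arrives as vapour and deposits as fine crystals without solvent. Condensation on a chilled slide could mobilise it, so the slide should reach room temperature before meeting humid air. With ordinary dry handling, movement should be roughly a few micrometres at most, whereas erasing or inventing a 30 µm band would require displacement of roughly 15 µm or more.

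Finally, the laser desorbs the tag and the instrument assigns it to a stage position. A spot slightly wider than the pixel, or a small positioning error, could blur a boundary by a pixel or so. The bands span six pixels, however, and collagen and HER2 tags are read in the same spectra, so stage error would not shift one relative to the other.

The images would therefore support nests of HER2-positive cells, most likely carcinoma, separated by collagen-rich stromal septa about 30 µm, or three cell diameters, wide in the section plane. Vimentin within the bands would support stromal cells there, while H2A.X and Na+/K+ ATPase would help confirm that the nests are cellular. At two pixels per cell, this architecture is resolved, although individual cell outlines and subcellular locations generally are not.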